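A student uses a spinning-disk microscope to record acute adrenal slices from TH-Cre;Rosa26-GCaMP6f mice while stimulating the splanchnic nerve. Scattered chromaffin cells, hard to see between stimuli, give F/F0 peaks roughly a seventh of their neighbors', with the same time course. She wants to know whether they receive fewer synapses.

**Can she simply rank synaptic strength by F/F0?**

No. Faint cells with ordinary kinetics suggest scant indicator, since TH-Cre labeling is patchy even with Rosa26.

**Why doesn't dividing fix that?**

Autofluorescence probably dominates their denominator and shrinks the ratio, though this explanation remains untested.

**What should she do?**

She should graph peaks against background-subtracted resting brightness at fixed settings, analyze faint and bright cells separately, and stain for GFP and tyrosine hydroxylase. Sox10-Cre may label more evenly, but it also marks glia, so slices require identity checks.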